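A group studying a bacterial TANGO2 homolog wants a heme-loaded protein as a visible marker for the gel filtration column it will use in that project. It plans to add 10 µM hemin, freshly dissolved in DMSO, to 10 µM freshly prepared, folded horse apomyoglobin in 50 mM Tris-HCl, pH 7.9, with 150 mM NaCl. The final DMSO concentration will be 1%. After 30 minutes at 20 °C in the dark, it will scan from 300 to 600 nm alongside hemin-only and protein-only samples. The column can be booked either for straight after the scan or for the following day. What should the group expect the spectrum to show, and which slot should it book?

The mixture contains one hemin per binding site, at 10 µM each, and the protein is fresh and folded. Apomyoglobin binds heme with a dissociation constant far below nanomolar, so at equilibrium almost all of the limiting partner should be bound. The question is whether thirty minutes is enough.

Capture of monomeric hemin at these concentrations takes well under a second. The competing process is hemin stacking into dimers and larger aggregates once it meets water, after which it must come apart to bind. Fresh DMSO stock starts largely monomeric, and small aggregates should give up their hemin over seconds to minutes. Binding should therefore be essentially finished before the scan. One percent DMSO is too little to unfold the protein, and Tris cannot compete with the pocket histidine.

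Heme initially enters in two orientations, and these settle over hours or longer. That might seem a reason to wait overnight, but both forms are tightly bound, have nearly the same absorption and are the same size. A gel filtration column will not distinguish them.

The iron is ferric and there is no reductant, so I expect metmyoglobin, with a sharp Soret peak near 409 nm and an absorbance around 1.5 to 1.8 in a 1 cm cell. A weak band should appear near 500 nm, while the 630 nm band falls outside the scan. At pH 7.9, only about a tenth should be in the hydroxide form. Hemin alone should give a much lower, broad band around 365 to 390 nm, and protein alone should be nearly flat.

Heme loss should take far longer than an hour-long run. Tenfold dilution on the column would still leave an absorbance near 0.15, ample for a detector though faint by eye. A slight hemin excess could stick to the resin and later reach the TANGO2 homolog, but waiting would not remove it.

The group should book the slot straight after the scan, monitor at 409 nm and wash the column afterwards. I am very confident of the sharp, shifted peak, and less sure of its exact height.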